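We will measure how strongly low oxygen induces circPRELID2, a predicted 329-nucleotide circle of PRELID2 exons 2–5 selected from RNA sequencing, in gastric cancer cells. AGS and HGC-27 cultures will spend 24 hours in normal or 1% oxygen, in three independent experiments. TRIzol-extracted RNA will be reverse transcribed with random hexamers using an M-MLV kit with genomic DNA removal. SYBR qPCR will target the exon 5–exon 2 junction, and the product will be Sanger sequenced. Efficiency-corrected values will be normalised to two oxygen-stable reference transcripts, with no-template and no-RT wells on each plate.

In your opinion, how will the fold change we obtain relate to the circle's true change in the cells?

The reagent with the most interesting side effect here is the reverse transcriptase. M-MLV can displace the strand it has just made and travel around a 329-nucleotide circle repeatedly, producing several junction copies from one molecule. That could inflate an estimate of absolute abundance or a circle-to-linear ratio. You are comparing the same circle under the same reaction conditions, however, so the factor should cancel. To create even a false twofold induction, hypoxic RNA would have to give twice as many copies per circle, and there is little reason for that with purified RNA at matched inputs.

The enzyme can also switch templates, occasionally making an exon 5–exon 2 junction from linear PRELID2 RNA. Sanger sequencing would not distinguish an exact artefact from a real backsplice, and no-RT wells would stay blank. But this would have to supply a substantial share of your signal to pull the result towards the linear transcript's fold change. Switching is generally rare and favours short repeated sequences, so a product joined precisely at annotated splice sites is much more likely to be real. RNase R resistance would be useful for establishing circularity, but I would not expect it to overturn the ratio.

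Harvesting also exposes the hypoxic cells to air. HIF-1α disappears within minutes, but accumulated circular RNA typically lasts many hours, and TRIzol stops turnover on contact. A routine harvest should therefore preserve the difference.

I expect your fold change to track the circle's true change at 24 hours in each line, within ordinary qPCR error and without a material bias in either direction. Random hexamers suit a template lacking a poly(A) tail, and your stable references and efficiency correction cover the main remaining sources of bias. You can report it as the change in circPRELID2 abundance, although it won't by itself separate increased host transcription from increased backsplicing.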